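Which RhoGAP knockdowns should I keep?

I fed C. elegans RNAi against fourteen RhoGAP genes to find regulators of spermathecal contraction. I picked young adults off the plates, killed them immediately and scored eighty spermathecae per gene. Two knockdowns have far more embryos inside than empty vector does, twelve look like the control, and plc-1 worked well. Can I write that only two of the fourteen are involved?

Best answer: Those twelve are still unresolved. A knockdown can give normal occupancy yet fail most transits once immobilized. Crawling may help expel embryos, although that is untested and the evidence for such misses is thin.

Advance your two hits. For the others, mount live young adults on 5% agarose with 0.05 µm polystyrene beads, and film the first ovulation at one frame per second until exit or for 30 minutes. Start with five each, extending to at least ten after any abnormality. Drop genes only if failures and timings match identically mounted controls.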